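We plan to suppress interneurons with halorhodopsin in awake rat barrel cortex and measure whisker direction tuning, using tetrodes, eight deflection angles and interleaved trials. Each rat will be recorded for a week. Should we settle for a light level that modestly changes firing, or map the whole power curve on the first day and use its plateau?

Finding a plateau means driving your preparation to an extreme, and overdriven tissue can fail in ways that resemble an answer. Freshly dissected plant embryos can die on a hormone synthesis inhibitor, nobody knows why, and so appear to need that hormone absolutely.

Your equivalent would be a destabilized circuit. In mouse auditory cortex, strong interneuron silencing can wipe out responses and leave permanent bursting. That could spoil a week of lit and unlit trials, probably masking any tuning effect. Labs disagree about bright light, and in rats it's just a suspicion to check.

Take the modest level. Record before illuminating, then raise brief pulses from dim and stop when spontaneous firing clearly increases, provisionally by 25–100%. Confirm after calibration and each session that light-off rates, burstiness and whisker responses haven't shifted.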